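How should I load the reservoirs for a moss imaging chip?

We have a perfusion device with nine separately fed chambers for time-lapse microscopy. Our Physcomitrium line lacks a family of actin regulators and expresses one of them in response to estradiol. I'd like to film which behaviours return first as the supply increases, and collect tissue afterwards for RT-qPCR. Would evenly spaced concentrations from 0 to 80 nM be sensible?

**Best answer:** Your first step would be 10 nM, which could already be past everything you want to film. With XVE/LexA in moss, the entire recovery can fit under 1 nM, and cells can behave quite differently after a mere twofold increase. Yet 80 nM is too little to induce some lines fully.

Feed one chamber solvent and six others 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM. Give the last two 5 nM and 1 µM, keeping solvent equal throughout. Look at that final pair before calling the line saturated or unresponsive. More expression or better growth at 1 µM means your next run should cover 1 nM to 1 µM.

Take thresholds from the movies by noting the lowest feed that permits polarization, tip growth or caulonemata. Chambers with obviously different cells can give indistinguishable RT-qPCR values. Expression can also top out below what the whole family supplies in wild type, so a flat curve doesn't prove complete restoration.

The low range comes from just one construct, and liquid culture can shift thresholds. Check it in your device, and use doubling steps around wherever your transitions fall.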